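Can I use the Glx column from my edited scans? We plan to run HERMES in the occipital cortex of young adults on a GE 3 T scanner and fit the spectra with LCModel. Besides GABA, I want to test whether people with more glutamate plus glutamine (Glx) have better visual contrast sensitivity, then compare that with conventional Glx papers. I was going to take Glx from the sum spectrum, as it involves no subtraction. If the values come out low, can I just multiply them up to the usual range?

A quick analysis would present your correlation as equivalent to a conventional Glx finding, when the two measurements might disagree about who has more Glx. Multiplying would make the numbers look familiar while leaving every participant's rank untouched.

In adolescents and young adults, neither the HERMES sum nor its GABA difference spectrum reliably ranks people as short-echo-time PRESS does. Avoiding subtraction doesn't make the sum a safe choice, and both spectra use all the acquired data anyway. This is known for the anterior cingulate and thalamus with Siemens 3 T scanners and Osprey. It isn't established for your region, vendor or software, and findings vary among labs, so test it locally.

Add PRESS at 35 ms in the same occipital voxel. With 64 averages repeated every 2 seconds, it costs about two minutes, plus setup and a water reference. Then compute Spearman correlations, with confidence intervals, between PRESS and each HERMES estimate. A convincingly strong one supports substitution for ranking, though not for absolute values. Write PRESS into your analysis plan as the primary predictor of contrast sensitivity.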